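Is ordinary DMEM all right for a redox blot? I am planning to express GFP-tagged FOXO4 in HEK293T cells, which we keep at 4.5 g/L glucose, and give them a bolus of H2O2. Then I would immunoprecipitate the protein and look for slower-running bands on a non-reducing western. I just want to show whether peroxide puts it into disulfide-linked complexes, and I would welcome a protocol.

Yes, your medium is fine. There is a very similar experiment in which it matters a great deal: with overexpressed p53 in HEK293T cells, an H2O2 bolus gives no clear complexes in high glucose, and you culture the cells in low glucose to get them. But your protein is FOXO4. Its peroxide-induced disulfides are detectable in high glucose, as are those of FOXO3 and the 2-Cys peroxiredoxins, so you have no need to adapt the cells or compare media.

Start by seeding and transfecting as you normally do, with enough matched dishes for no treatment, H2O2 and diamide. The diamide dish is a positive control for your sample handling, and the untreated dish shows what was there before you added anything.

Make the peroxide dilution fresh and add it to the cells. About 15 minutes is a reasonable first sampling time. Stagger the additions so that every dish gets the same exposure.

Next, remove the medium and cover the cells with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C. This caps free thiols so that they cannot form or shuffle disulfides during extraction. Handle the dishes gently, because these cells detach easily.

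Lyse in buffer containing 100 mM iodoacetamide, clear the lysate and immunoprecipitate through the GFP tag. Check that none of these buffers contains DTT or mercaptoethanol.

Divide each eluate in two and add reductant to one half only. Run the halves on separate gels, or leave empty lanes between them, since reductant can diffuse sideways. Blot for the tag, and use the reduced lanes to confirm similar recovery from each dish.

Then look above the FOXO4 monomer. Bands that are just as strong without treatment were not induced by your peroxide. Report those that increase with H2O2 and collapse on reduction as peroxide-induced disulfide complexes, and carry on in your usual DMEM.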